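**Making WNK1-null macrophages**

In immortalized mouse bone marrow macrophages with an intact NLRP3 inflammasome, CRISPR editing and cloning fail to recover Wnk1 nulls. Starting from a wild-type line can leave you with only wild-type and heterozygous clones after weeks of work.

This barrier depends on the NLRP3–ASC–caspase-1 pathway. WNK1 loss increases chloride loss, potassium loss and inflammasome activation in stimulated macrophages, so the missing nulls probably die by pyroptosis, although they might instead fail to expand.

**Stable clones**

1. Start from a line lacking NLRP3, ASC or caspase-1. Ordinary editing and cloning work in these lines, at the cost of a functional NLRP3 inflammasome. RIPK1 deficiency is no substitute.
2. Deliver Cas9 and guides. One workable method uses Wnk1 exon 1 guides in lentiCRISPRv2GFP, followed by sorting for GFP.
3. Isolate and screen 18–36 clones. Expect about one in five to be null.
4. Confirm by sequencing and immunoblotting. A 4–20% gradient gel, transferred at 20 V for 16 hours at 4 °C, works for WNK1.

**Keeping the inflammasome**

Two routes are workable for short assays, and both require floxed Wnk1 mice or their cells. One is to treat floxed CreERT2 macrophages with tamoxifen for 48 hours. For differentiated primary cells, 0.02 mg/mL 4-hydroxytamoxifen works. For immortalized cells, check depletion by immunoblot and adjust the dose if needed.

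The other is standard culture of primary bone marrow macrophages from homozygous floxed LysM-Cre mice, which gives usable nulls with a responsive inflammasome. Long-term growth after either route isn't established.

**Other lines**

In general, when a knockout is lost through a known pathway, removing that pathway or deleting just before the assay sidesteps the selection. The Wnk1 barrier holds in immortalized mouse bone marrow macrophages edited with lentiviral Cas9, and may differ with another cell type or delivery method.

For a similar macrophage line, simply use a deficient parent if one is available and suits your assay. Otherwise, check before committing to cloning or mouse breeding.

Edit separate pools at Wnk1 and a neutral locus, and sequence around days 3, 10 and 21. If both edit poorly, fix delivery. If Wnk1 frameshifts stay abundant and the protein stays depleted, clone normally. If only Wnk1 frameshifts are scarce or declining, first try a matched inflammasome-deficient parent, making one if necessary. Without rescue, use acute deletion.

In immortalized mouse macrophages, choose an inflammasome-deficient parent if you need a stable null line, and Cre-mediated deletion with a prompt assay if you need the inflammasome.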